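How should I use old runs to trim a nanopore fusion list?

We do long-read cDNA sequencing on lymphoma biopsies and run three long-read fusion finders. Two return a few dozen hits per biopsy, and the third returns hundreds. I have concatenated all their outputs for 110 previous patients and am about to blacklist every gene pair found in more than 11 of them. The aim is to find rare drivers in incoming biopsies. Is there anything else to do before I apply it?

Rebuild the blacklist with tool identities retained. Your third finder will dominate the concatenated counts, and its repeated false calls could blacklist a pair that is real in a new biopsy.

First require two finders to agree within a sample, in both old and incoming biopsies. Then divide the past patients meeting that rule by 110, and remove pairs above 10%, provided real drivers are comfortably rarer. If only one finder reports a pair often, discount its vote and review the others. This remedy isn't well tested, so check that confirmed fusions survive with their own patients excluded from the table.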